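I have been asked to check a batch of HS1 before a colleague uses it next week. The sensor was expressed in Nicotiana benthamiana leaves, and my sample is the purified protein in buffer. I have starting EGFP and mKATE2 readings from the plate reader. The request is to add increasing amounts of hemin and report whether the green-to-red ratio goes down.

Is hemin a fair test here? I would hesitate with leaf discs, where a bath without surfactant can produce no response even in the cytosol, probably because uptake is poor. Labs disagree on that, so I would check it alongside 5-aminolevulinic acid to raise heme and gabaculine to lower it, watching cytosol, plastids and mitochondria rather than the barely responsive nucleus.

But my protein is in solution. No cuticle, wall or membrane separates it from the hemin, and there is no biosynthetic pathway for those two compounds to act on. The ordinary titration is right.

I will prepare fresh hemin, add a dilution series to equal amounts of sensor, and keep the vehicle constant. Wells without protein will provide blanks at each dose. I will keep concentrations low enough that hemin's own light absorption does not distort the readings. Once the signals settle, I will subtract blanks, divide EGFP by mKATE2 and compare with vehicle alone. The ratio should fall toward a plateau. If it stays flat, I have good reason to examine the protein batch.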